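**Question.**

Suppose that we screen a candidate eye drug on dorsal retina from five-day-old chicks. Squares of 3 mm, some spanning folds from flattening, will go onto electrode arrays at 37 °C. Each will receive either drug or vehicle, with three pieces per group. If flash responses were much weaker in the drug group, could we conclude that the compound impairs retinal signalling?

**Model answer.** Not securely. The tissue undergoes mechanical stress shortly before its function is scored. Living cells answer such stress quickly, and their answer is easily credited to something else. Bone precursor cells, for example, switch on a stress signal for hours after mere replating, possibly through membrane tension, which distorts the baseline for any drug tested that day.

Here the stress comes from cutting and folding. In bird retina, a small injury can set off spreading depression, a wave of depolarisation that suppresses responses far from its source. If waves happened to strike more of the drug group, a harmless compound would look harmful.

Practical experience points to corners as triggers in chick retina, so the squares should be abandoned. Repeat with smoothly rounded pieces, 2–3 mm across, taken only from regions that never folded, even if they come out smaller. Watch for an advancing milky front, and require stable flash responses across each piece before adding drug or vehicle.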